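**Early EdU can miss the cardiomyocyte response**

When you use EdU pulses to measure cardiomyocyte DNA synthesis after heart injury, the labeling window can decide the answer. In eight-week-old male FVB/NJ mice with permanent ligation of the left anterior descending coronary artery (LAD), labeling peaks around days 12–15, roughly halves by days 16–19, and is nearly gone at one month. First-week labeling captures roughly a tenth as much as the peak, or less.

Even with four daily injections at the peak, expect only about 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei to be labeled. Labeling only in the first week can therefore make a small response look absent.

**Why the window matters**

Early injections miss later synthesis because EdU marks only DNA made shortly after each dose. The biological reason for the late peak is unknown.

**Labeling at the peak**

In this model, inject 200 µg EdU intraperitoneally once daily on days 12–15 and harvest on day 17. This captures the peak, though only part of the total response. Identify cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe to distinguish them from interstitial nuclei, and score the border and infarct zones separately. Report the result as DNA synthesis, since EdU does not demonstrate division.

**Checking the timing in your model**

Don't assume that this schedule carries over to other strains, females, other ages, reperfusion or treated animals. Give identical EdU courses on days 4–7 and 12–15 to separate groups of at least three injured mice, harvest two days after the last dose, and score blind.

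Much higher late labeling supports using the later window. Equal or higher early labeling suggests your timing differs, provided more than a few cardiomyocyte nuclei per heart are labeled. If even interstitial cells are unlabeled, suspect failed delivery or staining. If only interstitial cells label in both groups, the cardiomyocyte response is absent, too rare for your counts, or at another time. To locate a different peak, try staggered four-day windows with a constant dose and delay to harvest.

**When first-week labeling is right**

Label early when your question concerns that week, such as whether a treatment triggers early DNA synthesis. For a cumulative count in this model, start early and continue to about one month.

**Choosing one window**

To measure peak labeling after permanent ligation in young adult male FVB/NJ mice, use days 12–15. In other models, compare early and late windows before concluding that cardiomyocytes do not respond.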